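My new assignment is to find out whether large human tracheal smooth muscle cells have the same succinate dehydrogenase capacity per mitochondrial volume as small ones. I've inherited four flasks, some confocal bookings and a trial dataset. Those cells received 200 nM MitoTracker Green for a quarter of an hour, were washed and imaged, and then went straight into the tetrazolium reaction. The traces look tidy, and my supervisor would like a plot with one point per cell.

One point per cell means the label has to leave the enzyme alone, and this one may not. That much MitoTracker Green can pull maximal activity down even in well-washed cells, and the artificial electron carrier offers no protection. I'll regard the tidy traces as likely underestimates. With no established way to rescale them, I need unstained sister dishes to learn the true rate and how far off they are.

For the plot, I'll switch to GFP in the mitochondrial matrix. That means CellLight Mitochondria-GFP at the manufacturer's dose in growth medium for 24 hours at 37 °C, a PBS wash, and 48 hours without serum. Only a little over half the cells are likely to express it, so I'll seed extra dishes.

GFP seems harmless to the activity, but the evidence is modest. My first session will therefore compare 20–30 labelled, imaged cells with a similar number of unlabelled ones.

For volume, I'll pick evenly fluorescent cells that don't overlap, collect 0.5 µm slices, deconvolve, threshold, and divide mitochondrial volume by cell volume. I expect higher densities than MitoTracker gives. It isn't settled which is right, so the inherited points stay off my plot.

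Next I'll add the reaction mix at 22 °C. It contains 80 mM succinate, 1.5 mM nitroblue tetrazolium, 1 mM methoxyphenazine methosulphate, 0.75 mM azide and 5 mM EDTA in 0.1 M phosphate buffer at pH 7.4. About 10 mM succinate would do for permeabilised cells, and either way I must titrate to show saturation.

I'll log calibrated optical density at 570 nm every 15 seconds with the nucleus masked, fit the straight stretch of about eight minutes, and take off the succinate-free slope. Formazan production is then (ΔOD/min)/(26,478 M⁻¹ cm⁻¹ × path length in cm). The path is my optical slice thickness, provided OD really scales with it on our microscope.

Finally, I'll divide each rate by that cell's volume density and plot it against cell size. The axis will say capacity, since I'm not measuring ongoing respiration.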